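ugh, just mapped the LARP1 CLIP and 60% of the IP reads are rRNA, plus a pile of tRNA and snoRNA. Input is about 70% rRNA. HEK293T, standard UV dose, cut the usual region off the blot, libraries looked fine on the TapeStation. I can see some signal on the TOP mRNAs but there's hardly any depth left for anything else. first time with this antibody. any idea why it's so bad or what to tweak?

This may not be bad at all. Abundant rRNA is common in CLIP, LARP1 binds 40S subunits, and your TOP signal suggests that the antibody works. You probably have real ribosome contacts plus ordinary background, though 60% versus 70% can't tell you the balance.

1. Check the existing data first. Map to rRNA and tRNA separately, deduplicate, and compare crosslink sites with input. Sharp, enriched 18S sites suggest real contacts, while an input-like profile suggests carryover. Enrichment at the very 5′ ends of TOP mRNAs is your positive control.
2. If duplication is low, just sequence deeper, which is probably the cheapest fix. If it's high, remake the libraries from more cells.
3. If it looks like carryover, as the tRNA and snoRNA may be, add two 1 M NaCl washes and titrate RNase I over a tenfold range either way, since underdigestion keeps ribosomes attached. Include no-UV and IgG lanes.
4. Check your cut. LARP1 runs around 130 to 150 kDa, so take from that band to about 75 kDa above it. A generic window could mostly collect other proteins.

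If TOP enrichment over input is weak, test the antibody on knockdown cells or try another. If it's strong and rRNA still dominates, Cas9 depletion of rRNA sequences from the finished library can recover useful depth.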